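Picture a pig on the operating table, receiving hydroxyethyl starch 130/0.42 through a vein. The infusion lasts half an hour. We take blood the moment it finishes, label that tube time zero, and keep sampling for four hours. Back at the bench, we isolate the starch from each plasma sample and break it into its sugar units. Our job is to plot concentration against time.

Ordinarily you would measure glucose enzymatically against infusate standards, which wrongly assumes that the starch is unchanged. Those enzymes see only unsubstituted glucose, and circulating starch becomes more substituted. When? Mostly while the infusion is running. Your time zero is already late!

So measure total glucose with o-toluidine against identically processed standards, and plot those concentrations throughout. Expect values roughly 15–30% above the enzymatic ones, from the first tube through four hours. Evidence for that range is narrow, so run both assays yourself, and never force them to agree at time zero.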